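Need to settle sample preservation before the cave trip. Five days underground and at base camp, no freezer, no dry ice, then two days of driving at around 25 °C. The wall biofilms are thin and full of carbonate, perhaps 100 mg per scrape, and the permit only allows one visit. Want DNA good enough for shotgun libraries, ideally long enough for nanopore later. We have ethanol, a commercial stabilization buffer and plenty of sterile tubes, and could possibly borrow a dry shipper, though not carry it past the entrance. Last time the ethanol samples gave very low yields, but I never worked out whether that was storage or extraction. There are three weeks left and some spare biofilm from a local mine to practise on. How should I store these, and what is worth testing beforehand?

I would put the scrapes straight into the stabilization buffer, provided it is a lysing type such as DNA/RNA Shield, which is designed to cover a week at 25 °C. Use about 1 ml per 100 mg in screw-cap tubes, break up the scrape so it wets through, and keep the tubes shaded. Extract from both liquid and solids, because much of the DNA will be in the liquid. If yours is an RNAlater type, it should also serve, but cells pellet poorly in it and salt carryover needs testing.

Borrow the dry shipper for duplicates if you can reach the entrance within a few hours of sampling and it holds for at least ten days. Promptly frozen scrapes are your best prospect for long reads. Ethanol would be my last choice, although your low yields could easily have come from extraction, since calcium and mineral surfaces trap DNA.

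Start the mine trial now, with homogenized material in 100 mg portions and three replicates per treatment:

- Extract fresh material with your usual method and with an EDTA step, such as 0.5 M at pH 8 with proteinase K, to dissolve the carbonate. Keep and purify that liquid too, and avoid acid, which damages DNA.
- Hold other portions in buffer, in ethanol and frozen for eight to ten days, then use the better extraction. Poor fresh yields implicate extraction, while losses only after holding implicate storage.
- Spike a spare portion with known DNA before extraction to separate poor recovery from low biomass.
- Compare gentle enzymatic lysis with brief bead beating, checking Qubit yield, fragment size and 16S amplification.

A few nanograms will make a low-input Illumina library, whereas native nanopore usually wants several hundred, ideally above 10 kb. Yield may therefore limit you more than length, so take several scrapes per site if the permit allows, with PCR-based nanopore libraries as the fallback. Carry field blanks, and freeze everything on return.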